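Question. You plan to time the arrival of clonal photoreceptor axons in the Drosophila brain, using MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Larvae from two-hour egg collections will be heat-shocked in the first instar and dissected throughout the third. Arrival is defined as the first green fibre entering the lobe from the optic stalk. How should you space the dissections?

Model answer. A first-appearance measurement needs a baseline of zero, and this one relies on repression to provide it. Genetic off switches often let some output through, which matters when a little is enough to trigger the outcome. For example, bacteria can be lost while carrying a repressed, hyperactive transposition enzyme, probably because leaked enzyme damages their DNA before induction.

Here Gal80 is the switch, and a single fibre triggers the score. A labelled nerve already in place would make arrival seem complete at the first dissection, drawing the whole schedule too early.

Bolwig's nerve, the larval optic nerve, is just such a structure. It is GFP-positive despite Tub-Gal80, by an unknown mechanism, so clone-free preparations should show one bundle entering the brain. Confirm this in unshocked larvae of the full genotype at each age. Exclude the nerve, and redefine arrival as entry of an axon traceable to a green cell body in the disc. Then run a coarse time course, and concentrate dissections where that corrected score begins to rise.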